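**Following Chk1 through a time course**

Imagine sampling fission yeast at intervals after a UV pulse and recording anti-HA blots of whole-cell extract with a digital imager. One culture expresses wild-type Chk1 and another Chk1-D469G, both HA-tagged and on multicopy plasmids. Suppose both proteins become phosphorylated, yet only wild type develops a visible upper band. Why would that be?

Phosphorylated D469G does shift, but its signal is weaker than wild type's and goes unseen in whole-cell extract. Probably there is too little of it, although a shorter shift might instead bury it in the heavy unshifted band. Either way, immunoprecipitate from 10 mg of phosphatase-inhibited extract at each time point to be scored, including untreated, wild-type and S345A controls. Probe for phospho-S345 and HA. Count repeatable UV-induced bands missing from S345A as phosphorylation. If recovery matches and wild type responds strongly, enter blank time points as "no detectable S345 phosphorylation."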